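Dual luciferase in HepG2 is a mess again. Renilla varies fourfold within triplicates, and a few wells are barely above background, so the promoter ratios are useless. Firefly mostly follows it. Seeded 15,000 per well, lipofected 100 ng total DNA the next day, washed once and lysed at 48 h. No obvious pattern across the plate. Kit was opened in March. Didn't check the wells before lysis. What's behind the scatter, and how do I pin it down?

Most likely, your wells contain very different numbers of transfected cells by the time you lyse them. Firefly tracking Renilla points to something they share, and an aging kit would tend to lower the signal across the whole plate. I'd consider these causes, in order:

- Cells may be unevenly seeded or lost in the wash, since HepG2 clump and lift in patches. Dissociate to single cells, remix between rows, and use collagen-coated wells. Assuming a 96-well plate, try 20,000 to 30,000 cells, and wash gently by pipette without vacuum.
- Transfection may be killing or loosening cells. If transfected wells look worse than untreated ones, try 50 ng DNA with proportionally less lipid and lyse at 24 hours.
- Complexes may be unevenly delivered. Premix both plasmids, make one master mix per condition, and add at least 10 µL per well.
- Clumps may be lysing incompletely. Use 20 to 30 µL passive lysis buffer, shake for 15 to 20 minutes, and freeze and thaw once if cells remain.

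To pin it down, transfect twelve wells from one mix and leave six untreated. Photograph them before transfection, before washing and after washing, skipping the wash for half. Patchiness at the start means seeding, floaters confined to transfected wells mean toxicity, and new bare areas after washing mean handling. Even monolayers with scattered readings leave delivery, lysis or measurement.

On the same day, read one pooled lysate in six wells. These should agree within about 5 to 10%. If they don't, prime and check the injectors, or check your pipetting and timing. If they're uniformly weak, compare fresh reagents, and always make the Renilla working solution that day.

Should washing prove the culprit, a no-wash assay such as Dual-Glo removes that step. For future runs, set a Renilla cutoff beforehand, say ten times the untransfected background. I'd repeat this plate rather than salvage its ratios.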